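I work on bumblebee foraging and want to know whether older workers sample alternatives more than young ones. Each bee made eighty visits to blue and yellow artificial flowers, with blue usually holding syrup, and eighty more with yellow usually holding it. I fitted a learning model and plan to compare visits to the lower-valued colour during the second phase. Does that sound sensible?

A bee that is simply set in her ways would look like a keen sampler on that measure. Blue soon becomes the lower-valued colour, yet a blue habit may last dozens of visits longer, so counting only after the values cross is no cure.

Tally blue choices when blue is valued lower and yellow choices when yellow is, dividing each by its opportunities. Then compare ages once first-phase performance has steadied. Broadly noisier foraging should show there too. An excess only on blue after the switch suggests habit or slower relearning.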